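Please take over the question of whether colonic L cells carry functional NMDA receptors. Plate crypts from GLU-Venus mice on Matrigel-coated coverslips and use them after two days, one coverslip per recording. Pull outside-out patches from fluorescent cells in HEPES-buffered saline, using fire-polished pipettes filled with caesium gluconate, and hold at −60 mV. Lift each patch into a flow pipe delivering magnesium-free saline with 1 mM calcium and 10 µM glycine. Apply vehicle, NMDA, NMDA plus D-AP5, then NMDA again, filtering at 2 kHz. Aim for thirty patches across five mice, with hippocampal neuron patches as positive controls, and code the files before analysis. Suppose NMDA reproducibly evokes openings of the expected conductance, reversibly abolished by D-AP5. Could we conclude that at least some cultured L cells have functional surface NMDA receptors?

The claim is only that some cultured cells have these receptors, so I need to ask whether anything touching the patch could imitate them. Glycine comes first, because it also opens glycine receptor chloride channels, and a gluconate filling solution would not necessarily silence those. However, glycine is present throughout, including in the vehicle, so it cannot readily explain openings that arrive with NMDA and disappear with D-AP5.

The flow pipe could activate mechanosensitive channels, which gut endocrine cells can express, but switching to vehicle or antagonist delivers the same disturbance. NMDA and D-AP5 are both acids, although HEPES should prevent a meaningful pH shift at ordinary working concentrations. An acid effect should also grow when the second compound is added, whereas here the openings vanish. Their return on washout argues against rundown masquerading as block.

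Caesium blocks potassium channels but passes through NMDA receptors, while gluconate binds some calcium and introduces a junction potential of roughly 10 to 15 mV. That affects the conductance calculation modestly without creating the pharmacology. Trace zinc, residual magnesium and filtering at 2 kHz would tend to hide openings, so they mainly threaten a negative result.

Could the membrane belong to something else? Crypt preparations may carry neuronal fragments, but severed processes are unlikely to survive two days, and an outside-out patch is pulled from the fluorescent cell that was just entered. Matrigel supplies matrix proteins and growth factors that might alter expression, yet it is no plausible source of functional channels in that membrane. Altered expression would matter for a claim about intact colon, which is not being made. Using each coverslip once also avoids earlier drug exposure.

I would go ahead as planned. Given the stated result, I am quite confident that at least some cultured L cells have functional surface NMDA receptors, and I see little risk that the solutions or handling would produce this combination of conductance, agonist dependence and reversible block.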